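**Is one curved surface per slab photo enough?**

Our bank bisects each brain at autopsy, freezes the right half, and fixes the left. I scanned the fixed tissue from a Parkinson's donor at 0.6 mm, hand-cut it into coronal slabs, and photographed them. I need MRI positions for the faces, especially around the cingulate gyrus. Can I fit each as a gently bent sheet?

**Best answer**

The standard single-sheet fit has a weakness, which is that it cannot follow an abrupt jump in depth. That matters when a whole brain is sliced, because the fissure can gape and the halves can apparently shift front to back. In that case you would fit each hemisphere under its own mask and blend the mappings.

Your specimen, though, was already a lone left hemisphere when you scanned it. There is no second half to slip against it and nothing to blend, so go ahead with one sheet, cingulate included.

Mask the specimen, bring the grayscale photo down to 0.6 mm, and run rigid and then affine alignment. Add in-plane displacements at about 32 control points, and finally adjust those together with depth. Soft tissue still bends under a knife, so leave room for around 7 mm of through-plane movement.

Lay the photo's gray-white boundary over the resampled scan. If the folds form a different pattern, revisit the depth. A few landmarks that played no part in the fit will tell you your accuracy.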